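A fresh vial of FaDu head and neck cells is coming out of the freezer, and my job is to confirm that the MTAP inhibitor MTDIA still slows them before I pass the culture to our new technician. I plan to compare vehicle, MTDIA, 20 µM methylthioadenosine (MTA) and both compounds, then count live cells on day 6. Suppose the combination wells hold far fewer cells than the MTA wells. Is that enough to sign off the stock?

The comparison that decides this is the combination against MTA alone on day 6. Both groups receive the same MTA, so a clear drop in cell number shows a response to the inhibitor.

When would six days mislead me? Prostate cancer lines such as LNCaP, PC3 and DU145 look resistant at that point, even with added MTA, yet respond to nanomolar MTDIA by day 12. If I were about to reject one of those because its early counts were flat, I would need the full 12 days, however well a faster control had responded.

But my cells are FaDu, which respond within six days with added MTA, and the reading I am asking about is a positive one. Whatever holds back the response in prostate cells, a delay hides sensitivity and cannot account for inhibition that is already visible.

I will set up the four groups in triplicate, feed them as usual and count on day 6. With the combination clearly below MTA alone, I will sign off the stock and hand it over.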